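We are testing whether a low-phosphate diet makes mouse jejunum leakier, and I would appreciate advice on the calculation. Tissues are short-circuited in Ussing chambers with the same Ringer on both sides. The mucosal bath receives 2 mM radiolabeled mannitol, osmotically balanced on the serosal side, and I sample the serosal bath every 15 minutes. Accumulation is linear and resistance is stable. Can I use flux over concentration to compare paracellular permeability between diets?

Yes, you can. That calculation misleads when a carrier also moves the measured solute across the tissue. Phosphate at 2 mM is an example, because even sparse, saturated transporters can provide much of its absorption, and you would need the opposite gradient to separate the routes. Your probe is mannitol, which has no appreciable carrier-mediated absorption here. Any phosphate transporters induced by the diet will not carry it, so you do not need a reverse series.

Use the donor's specific activity to turn counts into amounts, allowing for the volume removed at each sampling. Take the slope over the linear period and divide by the aperture area to obtain flux, J. Then calculate P = J/C. With J in nmol/cm²/s and C entered as 2,000 nmol/cm³, P comes out in cm/s.

Apply your normal exclusions for damaged tissue, average the pieces from each mouse, and compare diets with the animal as the unit of replication. Present the result as paracellular permeability to mannitol, with tissue resistance alongside it.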